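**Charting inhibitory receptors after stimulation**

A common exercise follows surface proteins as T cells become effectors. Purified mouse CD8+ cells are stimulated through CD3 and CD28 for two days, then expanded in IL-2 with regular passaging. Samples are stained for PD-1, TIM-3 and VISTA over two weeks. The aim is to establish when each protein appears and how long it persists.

Maintain at least 3 × 10⁶ live cells/mL at every passage, allowing no more than 1 mL per three million cells. Use 96-well plates and feed by partial medium replacement. Ordinary splitting to 0.5–1 × 10⁶/mL removes surface VISTA within 24 hours, producing a decline easily misread as activation-induced downregulation. Densely reseeded cells retain it for at least 72 hours, and activated cells can express it beyond two weeks. The threshold derives from one laboratory and is unestablished for CD4+ or human cells. Verify it by staining dense and dilute sister wells a day after passage.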